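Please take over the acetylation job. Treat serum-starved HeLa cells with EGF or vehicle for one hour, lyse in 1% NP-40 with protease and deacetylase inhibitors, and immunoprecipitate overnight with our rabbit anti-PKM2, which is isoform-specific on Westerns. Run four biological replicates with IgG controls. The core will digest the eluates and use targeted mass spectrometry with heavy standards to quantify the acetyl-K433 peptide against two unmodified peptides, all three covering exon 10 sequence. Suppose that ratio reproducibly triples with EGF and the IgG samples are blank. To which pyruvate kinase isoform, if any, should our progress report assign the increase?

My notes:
The isoform label will rest on whatever the mass spectrometer actually reads, so I should follow the signal back from there. Specificity on a Western doesn't guarantee a pure native pulldown. PKM1 and PKM2 can share tetramers that survive NP-40, and blank IgG samples wouldn't reveal that. HeLa expresses mostly PKM2, but suppose generously that a quarter of my eluate were PKM1. How much signal would it contribute?

It would contribute none. Exons 9 and 10 are mutually exclusive, with exon 10 belonging to PKM2, and all three peptides cover that sequence. PKM1 even has glutamate at 433, so there is no lysine there to acetylate. The liver and red cell enzymes come from another gene and give different peptides. With heavy standards fixing retention time and fragment pattern, I can't see a plausible case of mistaken identity.

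Could the denominator produce the change? Acetylation blocks trypsin at K433, so a reference peptide ending there would be depleted as the modification rose. But going from, say, 1% to 3% occupancy costs that peptide only about 2%. To fake a tripling, both references would have to lose about two thirds of their signal relative to the protein, far more than I'd expect from EGF-driven phosphorylation nearby. Differences in total PKM2 recovery cancel in the ratio.

That leaves which molecules I recover. EGF can send some PKM2 to the nucleus, which NP-40 may extract incompletely. That is a small share of a very abundant protein, and if it is enriched for acetyl-K433, losing it would shrink the increase. Any constant antibody preference for or against the acetylated form applies to both arms, as does the overnight incubation with inhibitors. These could shift the measured size somewhat, but they cannot change whose sequence it is.

I'll run the job as written. If the ratio triples reproducibly, the report will assign the increase in K433 acetylation to PKM2, and I'm very confident of that assignment.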